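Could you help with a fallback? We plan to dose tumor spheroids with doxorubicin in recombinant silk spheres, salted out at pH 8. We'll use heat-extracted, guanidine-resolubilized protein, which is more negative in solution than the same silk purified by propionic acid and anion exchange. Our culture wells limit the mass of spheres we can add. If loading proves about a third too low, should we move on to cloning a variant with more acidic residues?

Both your first choice and your fallback assume that a more negative molecule makes a more negative particle. But a particle presents only some of its chains' groups to the liquid, and which ones may depend on how the chains were folded when they came together. Rankings can flip at that stage.

The stock you are passing over is a case of this. Although acid-purified silk is less negative in solution, its spheres can reach about −30 mV, against −15 mV for the heat route, and take up around 1.7 times as much doxorubicin. Its higher beta-sheet content may hinder packing, though residual contaminants could also be responsible. The loading evidence is slim, but a gain of that size would cover your shortfall and spare you the cloning.

Try that stock next. Mix one volume of each silk, at matched concentrations, with ten of 2 M potassium phosphate, pH 8. Check the washed spheres' charge in 10 mM NaCl, then incubate 1 mg overnight in 1 ml of 25 µg/ml drug. Loading is the fall in concentration multiplied by volume and divided by sphere mass. Expect larger, porous spheres. Precipitating the stock and taking it through guanidine thiocyanate removes those traits, but its effect on charge and loading is untested, so leave that step out while capacity is your priority.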